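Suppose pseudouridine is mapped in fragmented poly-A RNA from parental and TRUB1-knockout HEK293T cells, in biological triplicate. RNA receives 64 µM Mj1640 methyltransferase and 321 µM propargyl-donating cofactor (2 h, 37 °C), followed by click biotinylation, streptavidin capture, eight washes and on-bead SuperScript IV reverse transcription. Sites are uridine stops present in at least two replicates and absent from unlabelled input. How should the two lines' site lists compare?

If this comparison misled me despite clean input and agreeing replicates, where would I look? I would suspect the steps that the input never undergoes: labelling, capture and reverse transcription on beads. Stray labelling or polymerase stalling there could produce reproducible stops at ordinary uridines, which I would then call pseudouridine.

How much could that matter? Mj1640 alkylates N1 of pseudouridine, whereas in uridine that nitrogen is occupied by the bond to ribose, so the same reaction is unavailable. Eight washes should remove most unlabelled RNA, and strong structural stalls should generally appear in the input too. Some false sites will survive, but they should arise similarly in both lines. They would pad the shared list, and would have to vastly outnumber real sites to obscure a loss concentrated in one motif. That seems unlikely, although I would want independent confirmation before trusting any particular shared site.

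I also wonder about weak sites slipping below the calling threshold in one line. That will create some differences in both directions, but should not selectively remove well-covered TRUB1 targets. Checking input coverage separates lost modification from lost expression.

I expect the lists to overlap substantially, with the knockout missing a distinct subset of parental sites. Those should be enriched for GUΨCNANNC in a hairpin resembling the tRNA T-arm, and include many strong parental signals. Sites made by other synthases, such as PUS7 and PUS1, should largely persist, and knockout-only sites should be comparatively few and mostly near the threshold.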